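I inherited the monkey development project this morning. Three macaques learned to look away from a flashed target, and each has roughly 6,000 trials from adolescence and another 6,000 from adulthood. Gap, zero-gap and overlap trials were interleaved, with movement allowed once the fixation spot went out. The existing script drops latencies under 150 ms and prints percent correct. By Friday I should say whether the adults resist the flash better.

That cutoff has to go, since capture should peak about 100 ms after the cue. Even with those trials restored, an average would confound capture, forgetting the rule and responding later. I'll plot accuracy against cue-to-saccade time per monkey and age, then compare where the curves recover to 75% and how far they dip below chance. Lapses come only from each plateau. Labs don't all find the same pattern, so I'll check that our gap trials reveal a chance baseline and fill the dip. Otherwise I can only compare plateaus.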